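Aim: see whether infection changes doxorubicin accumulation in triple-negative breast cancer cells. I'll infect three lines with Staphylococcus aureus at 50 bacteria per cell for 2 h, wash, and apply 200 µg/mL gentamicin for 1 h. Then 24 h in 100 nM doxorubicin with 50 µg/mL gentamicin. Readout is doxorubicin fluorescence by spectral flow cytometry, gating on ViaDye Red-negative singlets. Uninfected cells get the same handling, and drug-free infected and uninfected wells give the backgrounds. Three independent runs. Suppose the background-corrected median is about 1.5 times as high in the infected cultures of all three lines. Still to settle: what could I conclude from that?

If this result misled you, the likeliest place would be the step from fluorescence to drug content, because drug-free wells cannot show changes that need both drug and infection. Doxorubicin is strongly quenched when intercalated in DNA, so redistribution out of the nucleus could brighten cells, and larger or arrested cells can hold more drug and have more autofluorescence. These effects would have to add half again to the corrected signal in all three lines. Your matched backgrounds remove infection's own autofluorescence, spectral detection helps separate the remainder, and gating excludes leaky cells and clumps. Provided the signal is well above background, I think more cell-associated drug is the likeliest reading. Comparing cells at matched scatter in the same files will indicate whether size contributes.

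I also considered whether doxorubicin might suppress the bacteria and change the infection during the assay. It does have antistaphylococcal activity, but generally at micromolar concentrations, roughly tens of times your 100 nM or more. Cells concentrate it, though largely in nuclear DNA and acidic compartments. Even some inhibition would more probably weaken an infection effect than create one, since the uninfected cultures receive the same drug and gentamicin.

Could the bacteria themselves hold the extra drug? A hundred staphylococcal genomes amount to roughly 0.3 billion base pairs, only a few percent of a tumour cell's DNA. Even allowing for some binding to bacterial surfaces, that is unlikely to supply a 50% increase in the median cell.

You could conclude that viable cells from S. aureus-infected cultures show about 1.5 times the doxorubicin fluorescence after 24 hours in all three lines, supporting increased accumulation per cell. That describes the exposed population, including any uninfected bystanders. It would not yet tell you whether uptake rises or efflux falls, or whether more drug reaches the nucleus and kills the cells more effectively.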